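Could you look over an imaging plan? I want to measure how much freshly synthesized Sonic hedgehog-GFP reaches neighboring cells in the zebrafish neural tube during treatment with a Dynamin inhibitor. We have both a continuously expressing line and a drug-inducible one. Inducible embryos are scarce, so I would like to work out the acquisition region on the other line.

Most people would treat the plentiful line, see where fluorescence collects, and crop the acquisition to that surface. In fly wing discs, that shortcut misleads. With Dynamin blocked, continuously expressed, cholesterol-modified Hedgehog-GFP collects on basal membranes as well as in puncta, whereas protein induced at the onset of the block arrives mostly as puncta, without visible basal accumulation. The basal pool may be older or overexpressed protein. Imaging only there underestimates new arrivals.

Whether a drug-treated fish embryo does the same is something to settle before you crop. Time induction so that expression begins as the inhibitor takes effect, and give several embryos from each line the same block. Include uninduced embryos and induced embryos given vehicle. Using identical settings, collect stacks at roughly 0.5 µm spacing that cover the neuroepithelium from lumen to basal surface. Then compare basal membrane signal between the lines and note where the puncta lie.

Spend your first inducible clutch on that comparison, and measure delivery from the uncropped stacks of induced embryos.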